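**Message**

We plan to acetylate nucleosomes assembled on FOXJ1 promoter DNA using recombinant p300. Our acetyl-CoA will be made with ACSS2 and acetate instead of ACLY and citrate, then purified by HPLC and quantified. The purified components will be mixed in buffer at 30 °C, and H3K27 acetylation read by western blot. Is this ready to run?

**Reply**

Leftover ATP or synthetase might worry people, but your purification removes both.

Swapping the source of a metabolite can matter when different sources serve different parts of a cell. That is probably why, in airway basal cells with impaired citrate export, ACSS2 and acetate worsen ciliation despite more total acetyl-CoA, while citrate let in through a transporter partly rescues it.

Any such effect needs something that keeps supplies apart, or the producing enzyme present to do harm. Your tube has neither. Purified acetyl-CoA is the same molecule whichever enzyme made it, and p300 will draw on one evenly mixed solution.

Go ahead with your usual concentration, include the normal reaction without p300, and normalise the signal to total H3.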